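# Measuring trace perchlorate by large-volume ion chromatography

With suppressed conductivity on a 2 mm AS20 column, perchlorate in untreated drinking water containing about 35 mg/L chloride and 70 mg/L sulfate reads low against reagent-water standards. The loss grows with injection volume and at lower concentrations. By peak area near 1 µg/L, expect to lose 30–45% at 700–1000 µL, but about 15% at 500 µL. Near 5 µg/L, expect 10–20%. Peak height can be worse, losing about half at 1 µg/L and a third at 5 µg/L with 1000 µL. Tight replicates and clean standards cannot reveal this.

The sample matrix causes the loss, and perchlorate rides on the tail of the major anions. Poor integration and column overload are possible mechanisms, but neither has been shown, so redrawing baselines may not help.

Results differ between labs, so check your own system. The size of the loss is not established for other waters, other columns or gradient elution.

1. Run your water unspiked and spiked at your decision limit, beside an equal reagent-water standard, in triplicate at your usual volume. Recovery (%) = 100 × (spiked − unspiked response) / standard response. At 85–115%, keep your method uncorrected. Otherwise, continue below. If you cannot check, treat untreated results just below the limit as inconclusive.

2. Inject less, allowing for a quantification limit of about 1.5 µg/L at 500 µL. For high-perchlorate samples, dilution into the calibrated range is also workable.

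3. If recovery remains poor, remove matrix anions with a barium/silver/hydrogen cartridge. In chloride and sulfate solutions, expect nearly full recovery at 5 µg/L, but results about 15% low near 1 µg/L. Add calcium chloride if sample calcium is unknown. Rinse each new cartridge upside down with 15 mL of water, load vertically at no more than 2 mL/min and discard the first 6 mL. Treat a blank, a standard and your spiked water alike. Do not rely on this cleanup for wastewater.

4. For treated samples, workable conditions are 2 mm AG20/AS20 columns, 35 mmol/L KOH at 0.25 mL/min, 30 °C, a 22 mA suppressor current, 750 µL injections and 30 minute runs, calibrated over 1.5–15 µg/L. If resolution falls below 1.3, treat the original sample again with a new cartridge.

Readings below about 1 µg/L can be uncertain by half or more, so reanalyze borderline samples rather than dividing by recovery to declare an exceedance. Report against your limit when it lies within your calibrated range and recovery there is 85–115%. Otherwise, raise the reporting limit or switch to heart-cutting or mass spectrometric detection.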